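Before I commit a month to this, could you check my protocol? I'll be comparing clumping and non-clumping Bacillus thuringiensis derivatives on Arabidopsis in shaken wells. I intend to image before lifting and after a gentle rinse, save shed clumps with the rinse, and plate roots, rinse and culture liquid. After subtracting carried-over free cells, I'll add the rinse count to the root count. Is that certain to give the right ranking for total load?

No, but it is the right first thing to try. Handling can remove most of a thick biofilm, so counting roots alone probably underrates your clumpers. Adding back the shed cells addresses that loss, though it isn't a proven correction.

Spend the first few days on one strain of each type, handled identically. Check three things. First, compare the images to see how much comes off, and make sure that pieces dropped during lifting reach the rinse tube. Second, examine both dispersed suspensions under the microscope. Surviving clumps or chains give too few colonies even when you have collected everything. Third, estimate the transferred liquid carefully, including any pipetted with the clumps, since you will subtract that volume times the culture's CFU per ml.

Then calculate each strain's lost share as corrected rinse ÷ (root + corrected rinse). If the shares are small or similar and dispersal is complete, spend the month on ordinary rinsed counts. If the clumper loses much more and the order changes, go ahead with the combined counts, keeping the root-only figures as your measure of firm attachment.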